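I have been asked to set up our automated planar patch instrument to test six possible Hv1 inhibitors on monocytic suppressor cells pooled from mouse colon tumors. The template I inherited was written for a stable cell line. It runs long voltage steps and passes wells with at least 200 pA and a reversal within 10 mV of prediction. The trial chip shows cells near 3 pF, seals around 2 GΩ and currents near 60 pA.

Those filters would reject genuine cells, since the currents are small and leak pulls tiny tails toward zero reversal. I'll drop both. Long steps may also shorten recordings, so I'll program two-second ramps from −60 to +150 mV. For every sweep in every well, I'll fit a line from −60 to −30 mV, subtract it throughout and read near +145 mV. Wells will pass on stable, resolvable current that shrinks reversibly in acidic bath, with 200 µM ClGBI last as confirmation. I'll set noise limits from pilot chips and recheck hits with steps in the cell line.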